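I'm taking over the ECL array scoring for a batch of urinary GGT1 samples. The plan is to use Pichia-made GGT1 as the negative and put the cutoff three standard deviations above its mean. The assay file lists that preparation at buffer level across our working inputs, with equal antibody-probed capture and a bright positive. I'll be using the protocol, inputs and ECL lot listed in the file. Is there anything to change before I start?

Yeast-made GGT1 can bind ECL even when only high-mannose N-glycans are detected, and a control that does so pushes the cutoff over real positives. Since that varies from lab to lab, what counts is a check in our own assay. The file already supplies one: this preparation gives background with my lectin lot, inputs and protocol, while capture is equal and the positive binds. I have no need for a replacement. I'll recheck when the lot changes, and score this batch against the usual mean plus three standard deviations.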